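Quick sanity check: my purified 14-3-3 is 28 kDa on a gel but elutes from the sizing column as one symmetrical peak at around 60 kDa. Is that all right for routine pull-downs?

Yes, that's just what you want. 14-3-3 is a dimer, so two 28 kDa subunits should elute at around 60 kDa and come apart on an SDS gel. A single symmetrical peak suggests a uniform, unaggregated prep.

Pool the peak and snap-freeze single-use aliquots at 1 mg/ml or more for storage at -80 °C. For pull-downs, start with 10 to 20 µg of 14-3-3 per 0.5 to 1 mg of lysate for two hours at 4 °C, with a beads-only control alongside. Keep phosphatase inhibitors in the lysis and wash buffers, because most partners bind only when phosphorylated.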